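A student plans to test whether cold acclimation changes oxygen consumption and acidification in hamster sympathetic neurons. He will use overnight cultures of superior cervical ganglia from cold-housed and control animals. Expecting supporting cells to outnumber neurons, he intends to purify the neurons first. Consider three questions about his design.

His only reason for purifying is a cell count.

**Why is that insufficient?** Overnight adult rat dorsal root ganglion cultures with cytosine arabinoside lose most of both signals without their few neurons. If large neuronal size explains this, hamster cultures might behave similarly.

**What should he measure?** He should rinse neurons from both groups' sister wells soon after plating, assay beside mixed wells next day, and count with NeuN and DAPI.

**How does he decide?** He multiplies the rinsed-well rate per non-neuronal cell by the mixed well's non-neuronal count, then divides by the mixed-well rate. If this share cannot explain his effect, he skips purification.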